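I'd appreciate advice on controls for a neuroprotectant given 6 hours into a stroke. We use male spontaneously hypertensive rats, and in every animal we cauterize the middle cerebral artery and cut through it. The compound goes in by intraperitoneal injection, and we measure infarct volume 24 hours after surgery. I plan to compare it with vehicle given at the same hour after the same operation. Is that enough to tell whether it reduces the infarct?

Randomize the rats to compound or vehicle and compare their mean infarct volumes, just as you propose. Extra controls matter when an artery is reopened late. In this strain, reflow at 6 hours can yield infarcts around 50 percent above the permanent value, although reports conflict and anyone reopening arteries should check with a pilot. Your arteries are cauterized and divided, so they cannot reopen, and hour 6 is merely an injection time. Permanent occlusion with vehicle is the correct control. Measure blind, and report the difference with its confidence interval.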